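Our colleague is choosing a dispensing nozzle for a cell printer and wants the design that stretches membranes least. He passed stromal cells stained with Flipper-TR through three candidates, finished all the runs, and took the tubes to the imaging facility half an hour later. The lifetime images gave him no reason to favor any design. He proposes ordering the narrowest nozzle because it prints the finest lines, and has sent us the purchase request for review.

Fix each nozzle's output within about a minute of dispensing, before using lifetimes to choose a design. Half an hour allows membranes to relax, so even a harsh nozzle could appear gentle. Prompt fixation can retain the longer lifetime of stretched cells.

He should stain beforehand with 1 µM probe for 40 minutes at 37 °C, then dispense into paraformaldehyde at a final 4%, leave for 15 minutes at room temperature and rinse twice. The delay must match across nozzles, or recovery will distort the ranking. Undispensed cells and ten-minute recovery samples need identical treatment, as do cells in full-strength and half-strength phosphate-buffered saline, the latter fixed while swollen.

After settling the cells on poly-L-lysine, he should image their equators, fit two exponentials and compare the lifetime carrying most photons. The smallest rise over undispensed cells suggests the least stretching, though it gives no absolute tension.

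This approach has little validation across cell types. Unless his swollen control reads above its isotonic partner, similar readings cannot justify the purchase.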